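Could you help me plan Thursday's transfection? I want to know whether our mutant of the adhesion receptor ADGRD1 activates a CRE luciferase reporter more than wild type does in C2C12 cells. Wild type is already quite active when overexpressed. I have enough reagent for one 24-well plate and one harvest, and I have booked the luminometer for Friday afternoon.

Harvest on Thursday, about 9 hours after adding the DNA, and freeze the lysates. By Friday, both receptors could have saturated the response, erasing a difference as large as threefold. Signaling from the membrane does not oblige you to wait.

Use 100 ng of reporter with 100 ng of receptor or empty vector per well. Express each receptor's signal relative to empty vector, take the mutant-to-wild-type ratio, and blot parallel wells for equal expression. This timing is not established for your cells, so go somewhat later next time if induction is faint.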